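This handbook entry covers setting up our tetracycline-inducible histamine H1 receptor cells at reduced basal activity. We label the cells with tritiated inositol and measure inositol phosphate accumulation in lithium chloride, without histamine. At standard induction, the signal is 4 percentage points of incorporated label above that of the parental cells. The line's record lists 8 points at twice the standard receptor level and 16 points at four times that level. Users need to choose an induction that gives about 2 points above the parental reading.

1. **Scale receptor protein directly to the signal you want.** The required fraction of standard expression is the target net signal divided by the standard net signal, so 2/4 calls for half the usual protein. This calculation would mislead with a highly active receptor such as US28, whose output flattens at high expression and can remain near half after a tenfold cut. Our line's output keeps doubling as expression doubles above the standard level. The standard level is therefore well below any plateau, and proportion applies.

2. **Choose the inducer dose that gives half the standard protein.** Select it by blot, because halving the inducer concentration does not necessarily halve expression.

3. **Plate reduced, standard and parental cells together.** Use the same density, labeling period and time in lithium chloride for all three, so that receptor level is the only meaningful difference between them.

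4. **Confirm expression in matching wells.** Run the reduced sample beside undiluted and twofold diluted standard lysate. It should match the diluted lane, and this comparison is more dependable than judging the darkness of one band.

5. **Divide inositol phosphate counts by total incorporated label.** This corrects for wells that contain more cells or took up more inositol. Multiply by 100 to express the result as a percentage.

6. **Subtract the parental reading.** Cells make some inositol phosphate without the introduced receptor, and that portion will not fall when induction is lowered. Expect a net value near 2 points for the reduced cells and near 4 for the standard cells.

7. **Record the dose and proceed with the experiment.** Agreement within normal replicate scatter is sufficient. There is no need to fit a saturation curve or reduce expression further, since the line's record already shows a linear response.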